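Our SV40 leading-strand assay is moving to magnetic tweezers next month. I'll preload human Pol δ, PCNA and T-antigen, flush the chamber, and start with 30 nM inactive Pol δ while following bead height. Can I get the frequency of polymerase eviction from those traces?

The natural first move is to count every halt as an eviction, given that Pol δ–PCNA alone falls off within seconds. However, these replisomes pause and stop by themselves, and inactive Pol δ does not dislodge their polymerase. Expect continuous stretches to measure longer with it.

Collect flushed-chamber traces at the same force with no competitor, 30 nM active enzyme and 30 nM inactive enzyme. Compare stopping times, continuous stretches and overall length separately. Treat halts that come no earlier than in the competitor-free chamber as ordinary stops.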